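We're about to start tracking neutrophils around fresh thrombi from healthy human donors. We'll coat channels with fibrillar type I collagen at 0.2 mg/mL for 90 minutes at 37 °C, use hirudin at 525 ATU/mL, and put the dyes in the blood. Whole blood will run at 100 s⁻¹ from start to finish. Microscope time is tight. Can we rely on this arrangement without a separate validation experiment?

Yes, use that arrangement and start collecting data. These are the conditions under which healthy neutrophils crawl preferentially upstream and usually remain near thrombi. The extra comparison against a time-matched whole-blood channel is for people who need a buffer or plasma wash, and your plan has none.

What matters most is sticking to the plan when the images look murky. Washing out the blood at 200 s⁻¹ or stopping flow slows the cells and removes their upstream bias, which can make a healthy sample seem impaired. Fill the syringe for the full session, and improve the picture through focus and exposure while the blood runs.

Record the flow direction with each movie so that you can calculate track angles as well as speeds. Also measure each cell's distance to its nearest thrombus, and compare it with random tracks of the same length and speed. An occasional healthy donor won't show clear proximity, and that alone doesn't mean the assay has failed. Use your first microscope booking for the real experiment.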